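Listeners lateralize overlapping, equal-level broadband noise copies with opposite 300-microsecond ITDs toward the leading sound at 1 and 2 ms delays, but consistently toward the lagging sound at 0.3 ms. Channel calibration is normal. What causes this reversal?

The reversal most likely comes from an interaural level difference created when the two copies interfere at each ear. When the delay equals the ITD, it favors the lagging side across the spectrum. Calibrating the channels separately would not reveal it.

Suppose the lead favors the left, with the ITDs applied symmetrically. At a 0.3 ms delay, the left ear receives copies at 0 and 0.6 ms, while the right receives both at 0.3 ms. The right ear's copies add in phase, gaining 6 dB. The left ear's are comb filtered, gaining only about 3 dB overall, with notches near 833 Hz, 2500 Hz and so on. That leaves a 3 dB advantage on the lagging side, and much more near the notches. Below the first notch, the interaural phase difference is also zero, so long-term low-frequency timing favors neither side.

At 1 and 2 ms, both ears are comb filtered, so level differences alternate across frequency and give little net pull. The lead wins even though some bands strongly favor the lag. The overlap itself favors the lead, possibly because listeners emphasize moments when each band's envelope is rising, when ITDs tend to point that way. Precedence is weaker at 0.3 ms, but that alone would only move the image toward the center.

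The quickest check is to compare the summed left and right waveforms, both in overall RMS and in third-octave bands, to see whether the differences agree across frequency. If the predicted difference and notches are missing, pass a click through the same code and look for a sign or delay error.

To confirm the cause perceptually, sweep the delay from 0.1 to 1 ms in 0.1 ms steps, then repeat with 500-microsecond ITDs. The broadband imbalance peaks when the delay equals the ITD, so the reversal should shift roughly with it. Also try giving both ears the same magnitude spectrum while preserving their phases, which should weaken or abolish it. Matching RMS alone leaves the level differences around the notches.

If you simply want a clean precedence measurement, keep delays at 1 ms or more. Independent noise tokens also remove the systematic interference, although the lag then stops being an echo of the lead and the overlap no longer favors either side.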